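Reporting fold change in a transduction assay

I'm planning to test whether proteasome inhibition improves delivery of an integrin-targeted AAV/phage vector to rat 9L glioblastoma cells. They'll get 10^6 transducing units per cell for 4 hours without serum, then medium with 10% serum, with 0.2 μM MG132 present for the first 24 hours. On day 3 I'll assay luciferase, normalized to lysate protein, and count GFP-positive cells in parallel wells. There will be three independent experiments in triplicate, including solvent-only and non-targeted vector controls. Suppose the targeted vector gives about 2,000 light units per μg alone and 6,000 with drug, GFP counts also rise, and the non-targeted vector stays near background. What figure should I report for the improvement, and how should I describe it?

The arithmetic is 6,000 divided by 2,000, so the main question is what that ratio represents. MG132 could raise luciferase without improving delivery, by stabilising the protein or stimulating its promoter. Stabilisation should matter little here, because the inhibitor is reversible, it is removed about two days before the assay, and firefly luciferase turns over within hours. A lingering transcriptional effect is harder to exclude and could also lift dim cells over the GFP threshold, so I would describe the outcome as transduction and avoid assigning it to a particular uptake or trafficking step.

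Toxicity could also alter the protein denominator, but losing cells removes their luciferase along with their protein. To create the whole effect, protein would have to fall by two-thirds with total light unchanged. That is unlikely after a day at 0.2 μM, would be obvious in your protein readings, and would not explain higher GFP counts.

Report an approximately threefold increase, meaning 300% of control or a 200% increase. Calculate the drug-to-solvent ratio within each experiment after subtracting background, and give the geometric mean and its interval with n = 3. You could write: "MG132 (0.2 μM for 24 hours) enhanced transduction of 9L cells by the targeted vector approximately threefold, measured as luciferase activity per μg protein on day 3. GFP-positive cells also increased, while the non-targeted vector remained near background." Give the GFP change as its own figure, since it need not be threefold.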